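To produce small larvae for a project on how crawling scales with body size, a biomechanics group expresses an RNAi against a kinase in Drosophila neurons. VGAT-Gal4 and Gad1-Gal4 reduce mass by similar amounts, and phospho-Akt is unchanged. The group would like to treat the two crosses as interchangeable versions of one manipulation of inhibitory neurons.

Each mass deficit arises from whichever cells are labelled. These drivers mark different, partly GABA-positive larval populations, and only VGAT-Gal4 includes the insulin-producing cells (IPCs). Assuming additivity, VGAT's deficit is I + V and Gad1's is G, where I comes from IPCs. Equal totals cannot establish that I is zero, and neither can normal phospho-Akt.

Test I with Ilp2-Gal4 knockdown. Then add Ilp2-LexA and LexAop-Gal80 to the VGAT knockdown, confirming IPC reporter loss because this application is unproven. Against same-sex matched controls, the remaining deficit estimates V, and the recovered mass estimates I.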